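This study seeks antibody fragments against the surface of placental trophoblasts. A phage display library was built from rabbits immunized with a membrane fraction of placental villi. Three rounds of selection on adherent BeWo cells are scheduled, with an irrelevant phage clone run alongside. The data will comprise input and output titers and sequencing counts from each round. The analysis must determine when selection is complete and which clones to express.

The primary measure will be cell recovery divided by extracellular matrix recovery, where each recovery is phage recovered divided by phage applied to that substrate. Villous membranes can carry matrix and monolayers deposit it, so matrix binders could dominate the reads while easily outperforming the irrelevant clone.

Every round, including the first, will begin with subtraction on BeWo-derived matrix, since collagen alone lacks most matrix antigens. Nearly confluent cultures will receive a tolerated dose of 500 kDa dextran sulfate for 4–6 days, then be decellularized without enzymes, rinsed and checked for retained matrix. Phage will be incubated on blocked matrix for two hours at 4°C, and the unbound fraction will pass directly to live cells. Matrix-bound phage will be titered but never amplified.

Selection will end when the ratio is well above one and cell recovery clearly exceeds the control. Enriched clones will be tested on both substrates before expression. Support for this approach comes from a single yeast library, so those tests will also check that it works with phage.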